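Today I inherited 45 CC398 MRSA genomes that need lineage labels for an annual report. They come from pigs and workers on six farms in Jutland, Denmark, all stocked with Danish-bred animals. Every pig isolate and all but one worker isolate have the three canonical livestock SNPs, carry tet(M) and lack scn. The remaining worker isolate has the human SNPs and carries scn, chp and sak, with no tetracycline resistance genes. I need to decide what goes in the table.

I should report the SNP assignments as they stand: 44 livestock-associated isolates and one human-associated isolate.

I would hesitate over a human call if the herds were in China or had been stocked from there. A separate animal-adapted CC398 clade circulates in that country and gives the human SNP result. Recognising it takes a tree containing regional animal genomes, backed by an incomplete immune evasion cluster and markers such as tet(L).

These are Danish-bred pigs on Danish farms, though, where the prevailing livestock lineage is exactly the one the SNPs detect. The genes agree too. The livestock calls come with tet(M) and without scn, and the single human call comes from a person and has all three immune evasion genes. Nothing needs another explanation, so I have no reason to assemble extra references or derive local markers.

I will do my normal check of read quality at the three positions, tabulate lineage by farm and host, and send the table in.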